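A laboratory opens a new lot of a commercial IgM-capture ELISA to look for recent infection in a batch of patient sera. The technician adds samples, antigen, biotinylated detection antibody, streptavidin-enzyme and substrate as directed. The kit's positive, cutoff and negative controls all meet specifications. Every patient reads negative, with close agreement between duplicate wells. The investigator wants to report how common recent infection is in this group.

Question 1. How can this pattern of readings arise?

Answer. A patient's signal depends on capture antibody, specific IgM, antigen, detection antibody and enzyme all joining up. Pale wells can therefore mean either absent IgM or a failed reagent. If the positive and cutoff controls are biotinylated IgM, they bind the plate and streptavidin directly and pass in spite of failed antigen or detection antibody. How widespread this design is remains unknown.

Question 2. What must happen before the negatives are accepted?

Answer. Above all, an independently confirmed serum containing IgM against the pathogen must read positive in the same run.

First, identify the kit controls' contents. If uncertain, test them with and without antigen and detection antibody. Signal that survives the omission shows a bypass.

Second, screen the lot with 8 to 10 known negative, weak and strong sera, preferably beside a working lot. Twofold dilution endpoints can expose smaller differences, although estimating sensitivity takes a larger panel.

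Third, rerun the patients with a consistently weak positive serum and a negative serum, and include both in all future runs. Reject any run that misses the positive.

Fourth, chart that positive's optical density and cutoff ratio by run and lot, with limits at the mean plus or minus three standard deviations from repeated good runs.

Question 3. What should the investigator do if the known positive fails?

Answer. The investigator should withhold the estimate. Ignoring false positives, apparent prevalence equals true prevalence times sensitivity, so zero sensitivity yields zero in any group. The samples need a working lot, another validated assay or a reference laboratory. For troubleshooting only, exchange reagents singly between good and suspect lots to see which restores the signal. Notify the manufacturer, and revalidate when components change. Even a verified run leaves open sampling before IgM appears and cross-reaction with related viruses.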